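# Comparing B1a and B1b antibody responses after cell transfer

## What goes wrong when I compare transfer groups?

Rag1-deficient mice given sorted peritoneal B1a (CD5-positive) cells and later immunized with Francisella LPS carry both B1a and B1b (CD5-negative) cells, even with sort purity above 96%. B1b recipients stay mostly B1b. Both groups make comparable specific IgM.

It is tempting to conclude that both subsets respond equally, but a mixed recipient's antibody cannot be assigned to either one. Dividing by total B cells does not separate them.

Results differ between labs, so check for mixing in your own mice. The pattern is known for intraperitoneal transfer with four weeks of reconstitution before immunization. It is not established for shorter transfers, other antigens or intact hosts.

## Can endpoint counts tell me which subset responded?

They cannot do so alone, because CD5 staining shows current phenotype rather than ancestry. The cause of mixing is unknown. B1a cells may lose CD5, or contaminating B1b cells may outgrow them.

Specific IgM may appear to follow B1b numbers, but this is an informal impression with two unproven explanations. B1b cells might make most of the antibody in both groups, so comparing groups would overcredit B1a cells. Alternatively, B1a cells might respond well and lose CD5 on activation, so correlating IgM with endpoint counts would overcredit B1b cells. Treat such correlations as descriptive.

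## How do I measure what recipients carry?

A workable approach is to transfer 5 × 10^5 sorted cells from naive wild-type donors intraperitoneally, wait four weeks and inject 100 ng purified Francisella LVS LPS in 200 μl PBS by the same route. Seven days later, measure specific and total serum IgM.

Leave some recipients unimmunized as controls. At the endpoint, lavage each peritoneum twice with 2 ml PBS. Gate B1 cells as CD19-positive, IgM-high, IgD-low or negative, CD43-positive and CD23-negative. Then split them by CD5, setting the boundary with an isotype control. Calculate both subsets for every mouse:

Subset number = live lavage cells × subset fraction of live cells.

## How do I check my experiment and decide?

Compare recovered subsets with the sorted input. If phenotypes held, compare transfer groups directly. If unimmunized recipients mixed, try spiking the B1a input with a few congenically marked B1b cells to test for outgrowth. If only immunized recipients mixed, suspect activation-induced CD5 loss or antigen-driven outgrowth, and try the same spike-in before crediting either subset.

If you cannot run this check, report responses by the population transferred, without claiming which subset made the antibody.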